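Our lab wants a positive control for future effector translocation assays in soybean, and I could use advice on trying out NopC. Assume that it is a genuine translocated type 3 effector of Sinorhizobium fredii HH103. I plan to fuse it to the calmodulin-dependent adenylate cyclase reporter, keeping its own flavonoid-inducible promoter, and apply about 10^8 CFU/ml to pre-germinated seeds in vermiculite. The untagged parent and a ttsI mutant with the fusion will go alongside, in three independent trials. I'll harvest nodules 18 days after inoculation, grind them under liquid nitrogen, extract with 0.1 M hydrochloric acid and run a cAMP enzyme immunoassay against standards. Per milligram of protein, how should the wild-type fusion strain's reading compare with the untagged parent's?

Your immunoassay measures cAMP regardless of who made it, so both plant and bacteroid contribute some background. The reporter adds substantially to this only when it meets calmodulin, which the bacteria lack. Without translocation, you would expect all three groups to read similarly low, and the untagged parent establishes that baseline.

Timing could hide a real signal if secretion operated only during early infection. It would have to be almost entirely off, with previously delivered enzyme and cAMP already cleared. That is unlikely in young soybean nodules, where flavonoids remain available and type 3 expression in this kind of rhizobium can persist beyond initial infection. The reporter is also catalytic, so modest delivery can produce plenty of cAMP despite plant phosphodiesterases. Eighteen days is a reasonable harvest time.

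A false signal could arise if grinding released undelivered fusion protein into plant calmodulin. Your ttsI control would not fully expose that, because TtsI also drives the nopC promoter, so that strain should make little fusion. However, the enzyme cannot work in frozen powder, and 0.1 M hydrochloric acid stops it, leaving very little opportunity as long as you add the acid before thawing. A structural secretion mutant such as rhcV carrying the fusion would be a useful stricter control for future candidates.

I expect the wild-type fusion strain to give clearly more cAMP per milligram of protein than the untagged parent, with the ttsI strain near the parent's baseline. A rough expectation is severalfold to tens of times higher, although the size will depend on expression and background. Use a cultivar that HH103 nodulates well, pool comparable nodules, measure protein the same way throughout, and dilute extracts into the standard range with matched acid. That pattern would make NopC–Cya a suitable positive control.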